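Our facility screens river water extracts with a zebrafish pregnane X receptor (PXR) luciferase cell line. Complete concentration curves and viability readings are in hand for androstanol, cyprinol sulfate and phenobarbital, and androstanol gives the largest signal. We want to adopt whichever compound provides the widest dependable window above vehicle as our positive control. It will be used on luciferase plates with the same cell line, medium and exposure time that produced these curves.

Candidates will be ranked directly by their reporter maxima. Such a ranking can mislead when it is used to predict enzyme induction in primary zebrafish hepatocytes. There, millimolar phenobarbital can outperform androstanol, possibly because liver cells metabolize the steroid. Our control will serve in the very assay in which it was characterized, so the existing curves already measure the response we need.

We will normalize luminescence to the vehicle wells on each plate and exclude concentrations that reduce viability. For each compound, we will fit signal = baseline + (maximum − baseline) × C^n/(EC50^n + C^n), where C is concentration, EC50 is the half-maximal concentration and n is the Hill slope. We will then compare the fitted maxima and the scatter among replicates.

Provided its replicates are consistent, androstanol will be adopted at the lowest concentration that lies securely on its plateau. Its signal relative to vehicle will be charted for every screening plate to detect drift. No hepatocyte experiment is required for this decision.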